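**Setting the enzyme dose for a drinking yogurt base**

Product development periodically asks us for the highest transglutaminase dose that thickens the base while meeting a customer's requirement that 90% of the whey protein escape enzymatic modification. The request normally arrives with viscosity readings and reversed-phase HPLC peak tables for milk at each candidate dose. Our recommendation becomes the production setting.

1. Do not approve a dose from the peak tables. Whey peaks can persist or rise as monomers decline, most likely through overlap with cross-linked material. Even a few percent of the reacted casein could conceal the entire permitted loss, although the true bias is unknown.

2. Prepare each candidate dose and an enzyme-free control with the same incubation and inactivation, and keep some milk unheated. This distinguishes heat damage from enzyme action.

3. Run replicates on non-reducing 4–20% SDS-PAGE with a dilution series of milk protein standards. This step decides the matter, because separation by size moves cross-linked products away from the whey monomers.

4. Quantify the monomer bands by calibrated densitometry and calculate 100 × treated amount ÷ heated control amount. Inspection by eye cannot enforce a 90% limit.

5. Recommend the highest dose that gives the required viscosity and clears the limit after allowing for uncertainty. If precision is inadequate, report compliance as unconfirmed, since a failing dose could otherwise enter production.

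6. Keep the HPLC casein data, which remain useful for tracking conversion.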